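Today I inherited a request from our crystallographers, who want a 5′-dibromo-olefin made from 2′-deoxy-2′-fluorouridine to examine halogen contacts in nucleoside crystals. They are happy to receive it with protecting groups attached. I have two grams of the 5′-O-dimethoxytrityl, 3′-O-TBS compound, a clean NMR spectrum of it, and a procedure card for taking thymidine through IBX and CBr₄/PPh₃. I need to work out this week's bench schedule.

I cannot simply copy the card. With a 2′-fluoro sugar and free uracil, I risk turning most of my stock into polar material that will never become olefin, perhaps because the base attacks the aldehyde. That problem is known for the TBDPS ether, and my TBS ether probably shares it.

My first job is therefore to put a benzoyl on N3 while the trityl is still in place. I will give it 3–4 hours at room temperature in pyridine with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine.

After workup comes detritylation with 3% trichloroacetic acid and 3 equivalents of triethylsilane in dichloromethane. An hour is normal, but TBS is more acid-sensitive, so I will follow a small portion by TLC and wash promptly with bicarbonate. Before oxidizing, I want the purified alcohol to show intact TBS, no imide NH and a benzoyl carbonyl near 168–170 ppm.

Then I can follow the card. Getting about half through those two steps would be reasonable, but only my pilot can confirm that for TBS.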